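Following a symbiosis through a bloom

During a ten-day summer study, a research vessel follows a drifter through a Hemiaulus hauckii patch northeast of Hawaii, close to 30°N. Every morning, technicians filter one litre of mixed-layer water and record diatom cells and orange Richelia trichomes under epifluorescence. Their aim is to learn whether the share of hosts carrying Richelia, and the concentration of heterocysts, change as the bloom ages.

Each morning's tally reflects the visibility of the symbionts as well as their abundance. Within this host, Richelia may glow red like the surrounding chloroplasts and be lost in the filter's optical interference. A run of zeros is thus compatible with nearly complete occupancy.

Pair every bottle with a gentle tow, and read the catch alive on glass. Count cells drawn from numerous chains, then squeeze them lightly beneath the coverslip and tease the contents apart. View them with optics that admit red fluorescence. Shape decides the score: a trichome with a terminal heterocyst is Richelia in either colour. Only dispersed cells qualify as negative, and unreadable ones are recorded apart.

The positive fraction of scored hosts gives that day's prevalence. Its product with mean heterocysts per positive host and the bottle's hosts per litre gives heterocysts per litre, provided the tow represents the bottle depth.

Measure the ratios afresh each day, using variation among chains and tows to judge any trend. The cause of the red fluorescence is unresolved, and neither colour nor presence supplies a nitrogen fixation rate.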